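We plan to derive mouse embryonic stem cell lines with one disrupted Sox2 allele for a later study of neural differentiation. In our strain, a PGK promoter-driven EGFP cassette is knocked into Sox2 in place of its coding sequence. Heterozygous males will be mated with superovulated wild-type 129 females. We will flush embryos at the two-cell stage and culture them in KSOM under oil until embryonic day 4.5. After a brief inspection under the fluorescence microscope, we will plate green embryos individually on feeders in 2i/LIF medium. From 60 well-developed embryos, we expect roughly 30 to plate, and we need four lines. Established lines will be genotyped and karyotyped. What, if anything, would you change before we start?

Start with the cross. A heterozygous male passes the disrupted allele to half his embryos, so 60 good embryos should give about 30 carriers. Four lines from those requires a success rate of about 13 percent, which is modest for embryos with a 129 background in 2i/LIF. On those numbers the plan looks sound.

If you nevertheless ended up without your lines, the weakest link would probably be the assumption that green means carrier. Could noncarriers glow? That would be a real concern with heterozygous mothers, who could load their eggs with EGFP regardless of which allele the embryo inherited. Your mothers are wild type, however, and sperm contribute very little cytoplasm.

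Could carriers stay dark? The paternal cassette has to be transcribed by the embryo, but the main wave of genome activation comes at the two-cell stage, leaving about three days for protein to accumulate. PGK is a housekeeping promoter that should be active in blastocysts. Although the native Pgk1 gene is X-linked, your cassette sits on an autosome, so paternal X inactivation does not apply. The signal might be modest, but missing a few carriers would hardly threaten your target.

Next, consider whether losing one Sox2 copy could prevent derivation. Sox2 is essential for pluripotency, but these embryos retain a working allele, and their fathers developed into fertile adults with that same genotype. Reduced dosage may matter during neural differentiation, but I would not expect it to stop you establishing lines.

The handling raises little concern either. KSOM supports development from two cells to blastocyst, and brief illumination should do little harm. By day 4.5 some embryos will be hatching, which helps them attach to feeders. Any wrongly selected embryo or chromosomally abnormal line should be caught by the tests you have already planned.

I would therefore change nothing. Plate the green embryos as described, and keep the genotyping and karyotyping as your two checks. I am quite confident that you will get four heterozygous lines, probably with several to spare.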